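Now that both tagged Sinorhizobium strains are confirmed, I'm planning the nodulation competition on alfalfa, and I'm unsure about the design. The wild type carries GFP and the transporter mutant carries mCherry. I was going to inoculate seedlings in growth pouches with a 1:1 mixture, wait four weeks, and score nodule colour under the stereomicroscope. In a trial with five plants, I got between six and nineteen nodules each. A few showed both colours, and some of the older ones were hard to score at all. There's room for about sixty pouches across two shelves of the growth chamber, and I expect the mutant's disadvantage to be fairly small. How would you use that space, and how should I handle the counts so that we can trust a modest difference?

I would spend the space on a marker swap, because a small cost of either fluorescent protein could look just like your mutant's phenotype. Build the mCherry wild type and GFP mutant, then use 22 pouches for each orientation, eight for the two wild types competed together, one for each strain alone and four uninoculated. If you cannot make both, prioritise the mCherry wild type so you can measure marker bias.

Split treatments evenly between shelves and randomise positions. Use at least four independently grown inoculum pairs per orientation, washed and matched by OD, at around 100,000 cells per plant. Plate every mixture and count a few hundred colonies by colour, since an unnoticed 55:45 input could explain a modest effect. Two or three seedlings per pouch will add nodules cheaply.

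Score blind at about three weeks, when fewer nodules will be old, and cut doubtful ones open. Record green, red, mixed and unscorable separately. If many remain unclear, surface sterilise, crush and plate them. Use single-colour nodules for the main analysis, then check that counting mixed ones as half for each strain leaves the conclusion unchanged.

Treat the pouch as the replicate, because its nodules are not independent. Fit mutant versus wild-type counts with a binomial mixed model, using pouch and inoculum as random effects, orientation and shelf as fixed effects, and the log input ratio as an offset. The intercept, averaged over orientations and shelves and exponentiated, is your competitive index. Report it with its 95% confidence interval.

At twelve scorable nodules per pouch, 44 pouches give about 530. Allowing for moderate variation between pouches, you have a good chance of detecting 40:60, whereas 45:55 would probably take 1,500 or more. For an effect that small, use three seedlings per pouch and plan a second independent run from the outset.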